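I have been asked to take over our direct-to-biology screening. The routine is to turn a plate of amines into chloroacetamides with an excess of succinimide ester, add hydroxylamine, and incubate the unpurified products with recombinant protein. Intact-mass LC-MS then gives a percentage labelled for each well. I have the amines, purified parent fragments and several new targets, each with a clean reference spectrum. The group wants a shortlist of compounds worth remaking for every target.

Each percentage comes from the modified and unmodified peaks of a protein that has sat with everything in the reaction well. That includes hydroxylamine, which makes some proteins lose their signal. If I quench by habit, I could have no peaks to compare. How often this happens is unclear, and a tolerant relative is no guarantee.

So I will first give every target four treatments, using the real buffer, time and temperature: DMSO, hydroxylamine, and amine-free reaction mixture with and without the quench. I need absolute intensities, because normalised spectra can disguise a loss.

Targets that keep their signal get freshly quenched aliquots. Sensitive ones get unquenched products, as long as their unquenched blank remains mostly unmodified, with little at +76 Da. Heavy background would send me to less ester or purified products.

Every plate needs reagent-only wells. Within each target and condition, I will shortlist expected single adducts that beat the parent at equal concentration, drop multiple labellers, and believe a hit once the purified compound repeats it.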